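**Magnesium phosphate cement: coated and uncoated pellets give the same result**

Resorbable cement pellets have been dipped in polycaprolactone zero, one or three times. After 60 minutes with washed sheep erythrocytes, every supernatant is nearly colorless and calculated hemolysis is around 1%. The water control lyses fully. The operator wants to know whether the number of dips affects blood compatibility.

Most people first add replicates, but that only sharpens a measurement taken before much may have happened. A reactive cement continues exchanging ions, and large differences can emerge hours later.

**Remedy:** Extend the exposure. Incubate one triplicate set for an hour and another for 24 hours at 37 °C, with identical loading and buffer. Accompany each set with saline negatives, water-lysed positives and pellets in cell-free buffer, which account for cell aging and shed particles. Centrifuge, then clear the supernatant with a second spin. Subtract the 700 nm absorbance from the 541 nm absorbance, and deduct the corresponding cell-free value. Within each set, calculate 100 × (sample − negative)/(positive − negative). Judge the coating at 24 hours and show both results.

**If trouble persists:** Lysed negatives call for fresher blood. Near-total lysis in every group calls for less cement or an 8-hour reading. Confirm low values by leaving pellets in dilute lysate for a day, since hemoglobin loss imitates protection.

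**Caution:** Delayed lysis is sparsely documented, and this cement may not show it. The paired incubations will tell you.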